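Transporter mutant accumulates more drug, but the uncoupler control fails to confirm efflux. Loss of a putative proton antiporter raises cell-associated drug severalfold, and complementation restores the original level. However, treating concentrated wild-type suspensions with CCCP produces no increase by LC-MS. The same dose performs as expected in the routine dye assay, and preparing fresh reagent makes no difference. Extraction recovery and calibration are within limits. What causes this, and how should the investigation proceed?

A CCCP dose that works on a dye can leave a drug unchanged without ruling out proton-driven efflux. Most likely, CCCP is failing to de-energise the concentrated suspension. It partitions into membranes, so a dose that works in a dilute dye assay can be inadequate at high biomass. Less certainly, drug and dye may differ in sensitivity to the proton gradient. The complemented mutant remains the stronger evidence.

Compare wild type at the dye assay density and the current density, using solvent and one, two and four times the usual CCCP dose. Use the same albumin-free buffer, pretreat for ten minutes, and harvest equal biomass over 5 to 30 minutes. Check depolarisation with DiOC2(3) and viability in parallel, and include the mutant. Effective uncoupling should narrow the gap between strains.

If untreated dense cells are already depolarised, oxygen or energy is limiting, so dilute, aerate and supply a carbon source. If CCCP depolarises cells but lowers drug in the mutant, it is probably also reducing uptake or altering pH-dependent partitioning, masking the loss of efflux. Repeat with external pH near the cytoplasmic value. Treated cells may also lose drug during washing, which rapid filtration or spinning through silicone oil will reveal.

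Whatever CCCP does, test a normally expressed variant lacking a conserved acidic residue. Failure to lower accumulation would further support transport as the mechanism. In mycobacteria, also compare the strains live and paraformaldehyde-fixed, with a known leaky mutant as a control. Fixation stops pumps but preserves gross envelope defects, so a gap only in live cells suggests efflux, unless drug uptake or breakdown needs metabolism. Should the result stay ambiguous, preload starved cells and follow drug release after adding glucose, or test transport in everted vesicles.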